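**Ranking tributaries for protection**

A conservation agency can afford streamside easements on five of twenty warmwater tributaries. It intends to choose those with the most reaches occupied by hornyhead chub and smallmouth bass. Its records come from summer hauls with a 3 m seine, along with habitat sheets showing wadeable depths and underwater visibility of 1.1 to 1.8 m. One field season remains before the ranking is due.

Resurvey by snorkeling before ranking, because reaches with empty hauls may well be occupied. Expect a snorkeler often to detect open-water fish like these two or three times as frequently as a small seine does. Modest clarity is no argument for keeping the net: both methods suffer in haze, snorkeling can remain better near 1 m, and only snorkeling benefits from added depth. Snorkel every reach at least twice, fit an occupancy model with detection depending on species, method and stream conditions, and rank tributaries by estimated occupied reaches, reporting the uncertainty.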